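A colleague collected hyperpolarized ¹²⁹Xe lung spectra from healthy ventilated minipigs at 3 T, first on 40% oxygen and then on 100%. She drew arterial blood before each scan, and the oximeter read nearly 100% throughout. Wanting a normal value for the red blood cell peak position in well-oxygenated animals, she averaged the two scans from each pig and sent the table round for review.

That average probably blends two different values. Unlike the human peak, the pig red cell peak falls as oxygenation rises, apparently even after arterial hemoglobin is saturated. Expect it to be about 2 ppm lower on pure oxygen, with the membrane peak unmoved. Separate the scans, regress the shift on oxygen pressure from the arterial samples, and quote the normal value at a stated pressure. Evidence for the effect is limited, so check that the gap between the red cell and membrane peaks narrows, which reference drift cannot cause.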